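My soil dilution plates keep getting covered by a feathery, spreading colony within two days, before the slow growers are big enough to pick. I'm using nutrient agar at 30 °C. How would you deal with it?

That sounds like Bacillus mycoides, which thrives on rich agar. I'd switch to R2A or 1/100 nutrient broth set with 2% agar, and incubate at 20 to 22 °C for two to four weeks. This restrains it and suits the slow growers.

Dry the plates for 30 minutes in the hood, since surface moisture helps other spreaders. Then plate five or six replicates at higher dilutions, aiming for 20 to 50 colonies each, so that some escape it altogether.

Check daily at first and cut out young spreaders with a sterile scalpel. Under a dissecting microscope, you can rescue pinpoint colonies with a needle.

If it still wins, try dilution to extinction in 96-well plates. Crystal violet at about 2 mg/L also suppresses it, but sacrifices most Gram-positives.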